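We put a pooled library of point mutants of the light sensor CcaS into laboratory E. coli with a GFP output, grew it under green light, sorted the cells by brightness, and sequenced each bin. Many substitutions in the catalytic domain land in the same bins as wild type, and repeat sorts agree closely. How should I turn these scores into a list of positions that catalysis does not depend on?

The usual analysis calls wild-type scores harmless, but a much weakened kinase may still produce full brightness, however often you sort. Label those variants "sufficient for reporter control; kinase contribution undetermined." Purify the ones you want to make claims about, plus wild type and a control with alanine replacing the phosphoaccepting histidine. Follow labeling with [γ-32P]ATP on gels at early, linear times, in at least three runs. Divide each slope of background-subtracted label per protein by the wild-type slope. List a position as dispensable only if that rate is also normal.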